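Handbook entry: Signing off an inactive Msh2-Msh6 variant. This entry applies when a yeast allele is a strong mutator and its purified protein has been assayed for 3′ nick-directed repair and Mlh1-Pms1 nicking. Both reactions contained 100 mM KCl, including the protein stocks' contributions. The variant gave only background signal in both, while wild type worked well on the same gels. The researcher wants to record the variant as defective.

A second, higher salt concentration is needed when a variant looks proficient, or when assays conflict, because 100 mM KCl can hide weak endonuclease activation. Here the variant already fails in that forgiving condition, in agreement with its genetics. No defect is being hidden, so follow the ordinary sign-off without adding a 140 mM series.

1. Check the protein's concentration and the integrity of both subunits, because a degraded or overestimated stock also gives little product.

2. Confirm that omitting Mlh1-Pms1 removes most wild-type repair, which shows that the reaction reports on the intended pathway.

3. Complete at least three experiments with wild type alongside, so that one faulty mixture cannot decide the outcome.

4. Express each readout as (variant − background)/(wild type − background), which keeps substrate background from counting as activity.

5. Record the variant as defective in activation and repair at 100 mM KCl. Leave the mechanism open, since these readouts alone cannot distinguish failed mismatch binding from failed recruitment.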